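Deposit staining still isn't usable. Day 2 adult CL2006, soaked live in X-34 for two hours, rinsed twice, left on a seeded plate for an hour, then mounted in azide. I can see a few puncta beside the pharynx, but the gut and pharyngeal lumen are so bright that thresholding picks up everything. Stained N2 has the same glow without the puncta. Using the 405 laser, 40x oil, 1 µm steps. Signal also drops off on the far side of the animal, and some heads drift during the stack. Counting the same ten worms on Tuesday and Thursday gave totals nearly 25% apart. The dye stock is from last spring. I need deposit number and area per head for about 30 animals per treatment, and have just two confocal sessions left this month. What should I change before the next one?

Change the destaining first. The same glow in N2 is most likely swallowed dye, and one hour is too short to clear it. After the two-hour soak, wash three or four times and leave the worms on a fresh seeded plate overnight, about 12 to 16 hours, moving them once. Stain a day earlier so they are still day 2 at imaging. Your puncta suggest the stock works, but make a fresh working solution, typically 1 mM in 10 mM Tris at pH 7.5 to 8, and spin out any precipitate.

Before using a confocal session, compare 1, 6 and 16 hours of recovery on a widefield scope with a DAPI filter. Include unstained worms, since gut granules autofluoresce at these wavelengths and won't wash out. If the lumen stays bright, try a fivefold lower dye concentration.

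For drift, use fresh 5% agarose pads with 10 to 25 mM azide and minimal liquid, wait ten minutes, and seal the coverslip. Mount about ten worms at a time. The far-side dimming is largely scattering and refractive index mismatch, so use a water or silicone immersion objective if available. Otherwise, analyze a fixed depth on the near side and report it as such. Keep the 1 µm steps, crop to the head, and fix the settings so deposits don't saturate.

The 25% disagreement needs a fixed analysis rule. In Fiji, outline from the nose to the back of the terminal bulb, exclude the lumen, subtract background, and apply one threshold and minimum size, chosen so stained N2 gives almost no objects. Run it as a macro on coded files, reporting count and projected area. Develop it on your existing stacks, aiming for repeat agreement within 10%. Area will probably be steadier, since touching deposits split unpredictably.

Image 15 animals from every treatment in each session, plus a few N2, so session and treatment aren't confounded. Stain twice as many as you need.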